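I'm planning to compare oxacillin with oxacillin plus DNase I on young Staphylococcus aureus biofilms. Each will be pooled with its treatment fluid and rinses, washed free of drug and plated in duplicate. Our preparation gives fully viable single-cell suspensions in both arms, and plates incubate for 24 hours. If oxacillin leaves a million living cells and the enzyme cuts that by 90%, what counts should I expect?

Converting cells to colonies depends on how many share a particle, since a crowd that can't be resolved is counted once. Microscopists meet this when several silica nanoparticles hide in one fluorescent spot. With staphylococci, DNase I probably inflates counts by breaking aggregates left after homogenization, so an apparent lack of benefit ordinarily calls for an enzyme-only control and a clumping check.

That distortion requires more cells per particle in one arm than the other. Both of your preparations consist of single cells, which leaves the enzyme no counting advantage to confer.

Expect about a million colony-forming units per sample with oxacillin and a hundred thousand with the combination. Plate as planned, and read that one-log difference directly, without any adjustment for dispersal.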